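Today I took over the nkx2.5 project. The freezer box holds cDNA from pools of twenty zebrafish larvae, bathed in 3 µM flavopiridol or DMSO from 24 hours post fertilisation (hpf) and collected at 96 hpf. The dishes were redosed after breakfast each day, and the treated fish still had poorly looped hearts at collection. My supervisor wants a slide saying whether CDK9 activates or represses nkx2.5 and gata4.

What do I actually know about kinase activity in those tubes? Redosing doesn't establish it, and malformed hearts can outlast inhibition. Ser2 phosphorylation on polymerase II may be back to normal at that age, with extra Cdk9 present and gata4 high after an earlier dip. The evidence is slim and doesn't tell me about nkx2.5, so I must check our fish.

I'll set up new clutches and freeze both groups for RNA and protein at 28, 48, 72 and 96 hpf. My blots need phospho-Ser2, Cdk9, tubulin and, if the antibody works, total polymerase II. For each age I'll compute treated over control for normalised phospho-Ser2. The first point well below one tells me which RNA to trust for direction. I mustn't skip 28 hpf, since a message can recover even while the kinase stays blocked.

Then I'll see whether a cdk9 knockdown agrees, blotting to learn how much protein really disappears.

For now, the slide can only describe three days of exposure, noting that activity may have recovered and any change may be compensatory.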